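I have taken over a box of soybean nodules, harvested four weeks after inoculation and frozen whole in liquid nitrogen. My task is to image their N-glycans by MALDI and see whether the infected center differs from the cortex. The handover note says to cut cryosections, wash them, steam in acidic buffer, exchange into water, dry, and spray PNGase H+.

These nodules have never been fixed. Sectioned that way, they may give me no glycans at all, perhaps through protein loss or poor enzyme access. I will put them in 10% formalin for 24 hours and embed them in paraffin before cutting. I am also striking out the water exchange: after dewaxing, rehydration and pH 3 retrieval, direct drying preserves the acidity this enzyme requires. Findings are sparse and inconsistent across labs, so I will confirm that one section gives plant-type glycans before processing the whole box.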